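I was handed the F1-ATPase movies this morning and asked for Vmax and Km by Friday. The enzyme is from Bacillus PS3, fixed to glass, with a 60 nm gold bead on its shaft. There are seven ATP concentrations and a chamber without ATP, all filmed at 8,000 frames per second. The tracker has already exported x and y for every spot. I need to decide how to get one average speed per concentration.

These tracks arise from rotation plus jitter, so many real rotors will look like blobs. Keeping only rings could favor slow motors, lowering Vmax by perhaps a fifth while Km and the fit look normal. That size is uncertain, so I'll compare rings with the other rotors.

Angle tracking loses turns in blobs, so I'll both select and measure using the power spectrum of x + iy. With forward power F and reverse power R, I'll require sum(F − R)/sum(F + R) ≥ 0.15 above drift frequencies, tightening until almost no ATP-free beads pass. Each speed is the center of a Gaussian fitted to F − R.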